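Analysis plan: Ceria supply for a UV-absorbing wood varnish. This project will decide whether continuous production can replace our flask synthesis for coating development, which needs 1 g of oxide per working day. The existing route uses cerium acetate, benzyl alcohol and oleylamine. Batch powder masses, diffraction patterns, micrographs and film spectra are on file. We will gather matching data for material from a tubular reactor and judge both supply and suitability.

The usual approach would pump the flask mixture directly through heated coils, but the resulting blockage would make continuous supply look unworkable. Adding water under pressure may also disappoint, since steam seems to be what carries the droplets through. We will therefore base the decision on a reactor in which co-fed water boils freely.

**Production.** Dried cerium acetate, about 0.05 M in 7:3 benzyl alcohol and oleylamine by volume, will flow at 2 mL/min and meet water at 1.5 mL/min in an unheated junction. Fluoropolymer tubing of 1 mm bore will provide three 3 m sections, at 120 °C, at 180 °C and for cooling. No regulator will be installed. The secured outlet will discharge into a vented container behind a fume hood shield. Solids from the bottom phase will be washed with ethanol and cyclohexane.

**Timing.** A tracer will establish transit, because vaporization makes the nominal 40 seconds per section meaningless. Yield will guide any change in length, without regard to batch hold times.

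**Supply.** We will weigh timed fractions and multiply by the oxide fraction from thermogravimetry, anticipated to be near 0.8. Recovery will be expressed against cerium concentration × precursor flow × 172 g/mol. The daily gram should take around 80 minutes, at roughly twenty times the small-batch rate. Little is known about gradual fouling or pressure fluctuations, so fractions must remain consistent across a full session before we accept that projection.

**Suitability.** Line broadening and electron microscopy will be compared with a batch control. We anticipate uniform, non-agglomerated single crystals of the same general shape and about double the diameter. Film clarity and UV absorption will therefore be measured afresh at equal oxide loading.

**Decision.** We will switch if corrected output steadily meets demand and the films meet our existing specification. The conclusion will apply to this chemistry only.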